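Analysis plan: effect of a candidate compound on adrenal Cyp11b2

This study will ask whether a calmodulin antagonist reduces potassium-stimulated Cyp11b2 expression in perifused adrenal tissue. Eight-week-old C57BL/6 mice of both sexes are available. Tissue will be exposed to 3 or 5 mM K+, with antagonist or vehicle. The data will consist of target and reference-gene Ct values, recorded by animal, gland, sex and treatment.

**Population.** The primary analysis will use females. Their fragments roughly double Cyp11b2 mRNA after 90 minutes at 5 mM K+, while male fragments show no detectable induction. Pooling the sexes would dilute the response against which inhibition is measured, so any males will be analyzed separately.

**Pilot.** The procedure below will first be run without inhibitor, with females alongside any males. Six mice per treatment is a workable starting point, but final numbers will follow from pilot variability and the reduction we want to detect.

**Procedure.**

1. Mice will receive a diet below 0.02% K+ overnight. This follows the working protocol, although the diet has not been shown to be essential.
2. Each adrenal will be cleared of fat and quartered. One gland will be stimulated, and the opposite gland will remain at 3 mM as that animal's control.
3. Fragments will equilibrate for 30 minutes at 3 mM in carbogen-gassed medium, at 37°C and 0.15 mL/min.
4. Both glands will receive the animal's assigned treatment for 60 minutes. The main study will compare vehicle, antagonist and 10 nM tacrolimus, which abolishes induction.
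5. Treatment will continue while the stimulated gland receives 5 mM for 90 minutes. RNA will then be extracted for qPCR.

**Calculation.** For each gland, ΔCt is Cyp11b2 Ct minus reference Ct. For each animal, ΔΔCt is stimulated ΔCt minus control ΔCt, and fold change is 2^(−ΔΔCt). We will compare ΔΔCt between antagonist and vehicle, with the mouse as the unit, and report a confidence interval. Vehicle values should lie near −1 and tacrolimus values near zero.

**Decision.** If no pilot animals respond, we will troubleshoot before testing inhibition. Males will enter the inhibitor study only after a stimulus is shown to work in them. If only females respond, the study will proceed in females.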